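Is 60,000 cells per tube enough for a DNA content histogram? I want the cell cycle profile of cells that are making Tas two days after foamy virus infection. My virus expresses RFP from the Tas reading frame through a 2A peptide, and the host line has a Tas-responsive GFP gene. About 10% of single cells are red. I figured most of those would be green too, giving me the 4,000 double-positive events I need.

Yes, that should be enough. Overlap becomes a worry when RFP has its own constitutive promoter, which can light up cells whose viral genomes never make Tas. Your RFP is translated together with Tas, so red cells already make the protein that switches on GFP, and the vast majority should be green. Those are also exactly the cells you want to profile. Recording 60,000 singlets gives about 6,000 red events, and you need only two thirds of them to be green. Gate the double positives and fit the histogram as usual.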